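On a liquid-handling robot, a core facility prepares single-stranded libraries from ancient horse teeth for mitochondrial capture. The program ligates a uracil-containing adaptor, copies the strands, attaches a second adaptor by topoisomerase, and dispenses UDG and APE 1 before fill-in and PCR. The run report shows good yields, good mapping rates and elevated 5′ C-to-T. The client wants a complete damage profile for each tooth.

**1. Does the report show that damage was preserved?**

No. Digesting adaptor dimers also attacks sample uracils, even after copying. It can erase 3′ C-to-T while everything reported looks healthy.

**2. What should change?**

Load an adaptor carrying an abasic dSpacer instead of uracil, and delete the enzyme addition. Dimers remain suppressed, although less effectively at very low input.

**3. How should the facility check this?**

The evidence is sparse, so it should remake one library from the same extract and plot each end separately. C-to-T should now rise at both.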